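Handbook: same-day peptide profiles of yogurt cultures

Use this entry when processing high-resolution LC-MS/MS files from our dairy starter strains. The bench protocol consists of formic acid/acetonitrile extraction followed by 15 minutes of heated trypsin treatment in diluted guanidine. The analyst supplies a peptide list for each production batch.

1. Plot all fragmented precursor masses, M = z × (m/z − 1.0073), because identifications hide excluded peptides. Many above 3,000 Da suggest partial digestion.
2. Allow five missed cleavages and about 6,000 Da, widening length and charge ranges accordingly. Quick digests leave long peptides, so allowing only two can lose over half your identifications.
3. Compare limits two through five at 1% false discovery rate, changing nothing else, because the gain is unconfirmed for starters. Go higher while counts rise, then adopt the smallest limit near the plateau.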